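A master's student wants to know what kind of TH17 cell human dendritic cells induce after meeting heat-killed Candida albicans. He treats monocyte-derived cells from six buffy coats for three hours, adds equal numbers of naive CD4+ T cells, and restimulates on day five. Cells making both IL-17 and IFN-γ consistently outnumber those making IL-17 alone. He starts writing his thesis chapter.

**1. Does this consistency show that co-production is characteristic of Candida?**

No. Every culture followed the same timetable. Dectin-1-driven TGF-β activation depends on integrin β8, which takes roughly eight hours to appear and longer to peak. His T cells probably began responding without the signal that limits IFN-γ, and the remaining days do not make up for that.

**2. Which experiment would separate the stimulus from the timetable?**

He should prime matched cells for 3 h and 48 h, with unstimulated controls. Some short-primed co-cultures should get active TGF-β1 (20 ng/ml), and some long-primed ones should get TGF-β receptor II blocking antibody (5 µg/ml). If delayed activation is the cause, co-producers will become a minority with long priming or added TGF-β1, and will dominate again under blockade.

**3. What belongs in the chapter?**

He should give total IL-17+ frequency, double positives divided by all IL-17+ cells, and the priming time. For now he can write, "Three-hour priming yielded mostly IFN-γ+ TH17 cells, possibly because TGF-β was not yet active." He should treat 48 h as workable, since no optimum has been established.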